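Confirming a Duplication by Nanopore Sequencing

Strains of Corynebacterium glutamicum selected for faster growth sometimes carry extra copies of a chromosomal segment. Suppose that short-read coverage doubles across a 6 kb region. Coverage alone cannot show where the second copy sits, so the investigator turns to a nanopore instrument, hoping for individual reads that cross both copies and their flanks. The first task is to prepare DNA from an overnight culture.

No read can outrun its template. Mechanical disruption can leave 2–8 kb templates, while detergents alone may release none. The yeast reagent Zymolyase can help recover roughly 20 kb despite the absence of yeast glucan, possibly because it also contains protease.

Suspend a 25 ml culture's pellet in 2 ml containing SDS, Triton X-100 and Tween-80 (2% each), DTT (5 mM), NaCl (250 mM), EDTA (2 mM), RNase A (1 mg/ml) and Zymolyase 100T (30 units). Allow 30 minutes at 50°C and 3 hours at 37°C before gentle organic extraction and precipitation. Evidence is sparse, so confirm size electrophoretically.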